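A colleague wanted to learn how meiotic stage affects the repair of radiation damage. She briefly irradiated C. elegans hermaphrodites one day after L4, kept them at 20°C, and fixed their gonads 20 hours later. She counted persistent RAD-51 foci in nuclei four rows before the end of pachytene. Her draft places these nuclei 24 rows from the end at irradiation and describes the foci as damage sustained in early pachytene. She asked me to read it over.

The stage assignment needs revising, because these nuclei were probably already in mid-pachytene. The draft assumes one row per hour, an average from nucleotide labeling that hides how much nuclei slow later in prophase. Across mid-to-late pachytene, it overstates travel by about half.

She should number rows backward from where pachytene narrows to two nuclei per row, then retrace the path region by region. Approximate hourly movement is 0.57 rows within the last 12, 0.79 between rows 12 and 20, and 1.2 farther back toward the transition zone.

Going from row 4 back to row 12 uses 8 ÷ 0.57, or 14 hours. The remaining six hours account for 6 × 0.79, or nearly five rows. That puts the nuclei near row 17 at irradiation. Radiation breaks DNA immediately, so there is no lag to subtract as there would be for protein depletion.

Next, she needs pachytene row counts from age-matched animals at irradiation and fixation. Pachytene grows from over 40 rows to over 60 between the first and second days after L4, so she should express the position as a fraction of each length.

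Row 17 remains provisional. The reference speeds rest on few animals of one background, those for the last few rows are extrapolated, and radiation may itself alter progression or ovulation. She should therefore measure movement in irradiated worms carrying Dendra2-H2B. This means converting a band about three rows wide with 405 nm light, recovering the worms at 20°C, and imaging about 10 hours later. Displacement of the band's center divided by time gives the local speed. Mid and late pachytene should be tracked separately, each in at least five gonads, with biological replicates. An EdU label would be too dispersed this far along.

She can then redo the calculation with her own speeds. If tracking is unavailable, fixing a few hours either side of a recalculated time would show how much her conclusion depends on timing.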